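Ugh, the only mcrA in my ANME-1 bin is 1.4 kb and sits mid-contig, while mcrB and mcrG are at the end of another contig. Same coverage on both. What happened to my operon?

My best bet is that your operon is intact in the organism and the 1.4 kb gene is a second, truncated mcrA. Some ANME-1 MAGs carry one besides the usual 1.7 kb copy next to mcrBG. Their similarity may break the assembly inside the operon copy, leaving a remnant that gene callers skip. Matching coverage fits one organism, but doesn't validate the joins.

Run blastx on the raw DNA from mcrG to the contig end against full-length ANME-1 McrA, or use nucleotide alignment if it is very short. Then look for XerC/XerD-type integrases flanking the short gene. If you find both a fragment and the integrases, report a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA of unknown function. Align both to a full-length reference, since covering the same positions with different neighbors indicates two loci. If too little sequence follows mcrG, leave copy number unresolved.

Otherwise, consider these:

- A misassembly can come from a repeat or closely related strains. Using reads mapped to the whole assembly, look in IGV for clipped reads and broken pairs where the match to full-length McrA stops, with mates landing near mcrG. If you find them, extract the reads mapping to the bin, with their mates, and reassemble with SPAdes.
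- The separation could be real. The usual methanogen order is mcrBDCGA, but ANME-1 departs from it, so don't expect all five together. Clean pairs across both flanks support the short gene's location but don't exclude another copy, and relatives' annotations may miss the same remnant.
- A wrong start call or frameshift could explain the length, though not the separation by itself. Run blastx on mcrA plus 2 kb on either side to find any missing coding sequence, then correct the annotation if the reads support it.

Also search the unbinned contigs for mcrA, and check in Bandage what follows mcrG, since the rest of the operon may have been left out of the bin.

The two-copy arrangement is known only from MAGs, so if gene order matters, PCR from mcrG into mcrA and across the short copy's flanks and Sanger sequence the products, or use long reads.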